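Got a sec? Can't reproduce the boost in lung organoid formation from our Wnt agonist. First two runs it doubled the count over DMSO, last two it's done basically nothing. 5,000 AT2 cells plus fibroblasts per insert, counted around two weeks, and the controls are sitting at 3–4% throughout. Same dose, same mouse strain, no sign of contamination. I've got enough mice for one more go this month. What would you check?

I'd check the agonist stock first. Steady controls with a vanishing effect fit a compound that has degraded or precipitated, so see whether runs three and four used a new lot, an older aliquot or medium made further ahead. Make a fresh stock, freeze single-use aliquots and add it at each feed.

Next I'd suspect the fibroblasts. They supply Wnt to AT2 cells, and a change in passage or prep can alter the response to extra stimulation. Go back to early-passage cells matching the first runs, and check for new serum or Matrigel lots too.

Before using any mice, compare old and fresh agonist in a Wnt reporter line, or by Axin2 qPCR in responsive cells after 6 to 24 hours. If only the fresh stock works, you have your likely culprit. If both do, concentrate on the fibroblasts.

For the last run, test DMSO against fresh agonist at half, usual and double dose, in triplicate with matched DMSO, since the useful window can be narrow. Use both fibroblast batches if cells allow, and save spare inserts for Axin2. Count blind with a fixed size cutoff, and rescore the old images likewise. If Axin2 rises but counts don't, the original boost may not be robust, so report all five runs.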